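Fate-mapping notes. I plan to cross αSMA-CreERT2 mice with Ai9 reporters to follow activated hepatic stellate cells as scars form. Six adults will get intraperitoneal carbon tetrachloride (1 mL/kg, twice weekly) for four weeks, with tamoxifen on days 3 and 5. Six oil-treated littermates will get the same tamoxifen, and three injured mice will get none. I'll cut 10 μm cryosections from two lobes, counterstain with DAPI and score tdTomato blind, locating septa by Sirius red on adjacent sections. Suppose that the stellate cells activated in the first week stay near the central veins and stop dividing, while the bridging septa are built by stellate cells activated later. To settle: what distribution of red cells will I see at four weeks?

The tdTomato signal records Cre activity in a cell or its ancestor, regardless of whether that cell still expresses αSMA. Carbon tetrachloride injures the centrilobular zone and activates stellate cells there within two to three days, so the tamoxifen should label a fraction of that first cohort.

Vascular smooth muscle also expresses αSMA and will turn red. Could it multiply and masquerade as stellate cells in the scars? To change the pattern, it would have to leave vessel walls and supply a substantial share of septal cells. That is unlikely, because stellate cells supply most myofibroblasts in this model, and most hepatic smooth muscle lies in portal tracts, away from the main injury. The sparse mural cells of central veins form a thin rim, which the oil controls will reveal. If no stellate cells were labelled, injured livers would show essentially just these vessel walls, without red cells extending into the surrounding tissue.

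Later cells could also acquire the label through lingering tamoxifen or spontaneous recombination. Residual drug may extend labelling into the second week, but filling the septa would require efficient recombination through much of the remaining three weeks, which is unlikely after two early doses. This should merely soften the boundary. Spontaneous recombination is usually sparse, and the injured mice without tamoxifen measure it directly.

Under the stated supposition, red stellate cells should therefore cluster around central veins and at the roots of septa, while the Sirius red-positive bridges between veins remain largely tdTomato-negative despite containing DAPI-stained nuclei. Red vessel walls should appear in both tamoxifen groups, with little parenchymal label in oil controls and few red cells without tamoxifen. If the early cohort instead built the bridges, red cells would extend along their length.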